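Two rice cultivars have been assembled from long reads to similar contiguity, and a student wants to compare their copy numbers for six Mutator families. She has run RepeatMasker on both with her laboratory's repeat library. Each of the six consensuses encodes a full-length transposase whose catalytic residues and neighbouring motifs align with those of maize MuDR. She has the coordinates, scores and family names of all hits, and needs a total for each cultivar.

The calculation follows from how an insertion becomes a line of output.

A transposon family spreads copies through a genome, and later deletions and nested insertions break some of them into pieces. RepeatMasker matches those pieces to a consensus and gives each the classification stored in the library.

Let h(f) be the number of retained hits to family f, and let j(f) be the number of joins needed to reunite pieces of the same insertion. The family's copy number is n(f) = h(f) − j(f).

Now let m(f) be 1 if the family is a confirmed Mutator member and 0 otherwise. The supported total is N = Σ m(f) × n(f).

Summing by label assumes that every m(f) is 1. That assumption can fail when a consensus carries a name without transposase support, as has happened with vertebrate Mutator entries. The family's whole copy number is then in doubt, and its translation must be checked against the superfamily's catalytic DDE domain before counting.

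Here, all six consensuses already encode transposases whose catalytic regions align with that of MuDR, the founding autonomous Mutator element. Every m(f) is therefore 1, and the formula reduces to the ordinary sum, N = Σ n(f). The student can count directly.

1. Select the hits to the six families, using the same score and length thresholds for both cultivars.
2. Resolve overlapping matches so that each stretch of DNA is assigned once.
3. Join nearby fragments of the same family when their orientation and consensus coordinates fit a single insertion.
4. Count the resulting insertions in each family, and add the six counts for each cultivar.
5. Report the family counts and totals, along with the library version and merging rules.

These totals answer her question about the six families, and no further classification work is needed.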